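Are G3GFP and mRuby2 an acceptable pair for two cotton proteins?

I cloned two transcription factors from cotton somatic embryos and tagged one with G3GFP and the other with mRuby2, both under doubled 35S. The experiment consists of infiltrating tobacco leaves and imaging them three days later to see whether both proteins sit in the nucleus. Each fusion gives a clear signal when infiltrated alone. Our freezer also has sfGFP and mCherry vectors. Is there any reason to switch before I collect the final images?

Best answer: Your current pair is fine. These tags become a liability when they must stay visible in stably transformed cotton regenerating from callus. There, G3GFP pales and mRuby2 becomes barely detectable in embryos, although other variants stay bright with the same promoter. Your genes came from cotton embryos, but your imaging takes place in transiently expressing tobacco leaves. Both tags are bright in that tissue, and no regeneration is involved.

Run the usual colocalization experiment. Mix the two Agrobacterium suspensions, infiltrate leaves on several plants and image on day three. Scan the channels sequentially, use each fusion alone to check bleed-through, and include an empty-vector patch to judge autofluorescence. Identify nuclei with a stain such as DAPI, and favor moderately expressing cells that show both colors. Include free fluorescent protein controls, since the tags alone enter the nucleus as well as filling the cytoplasm. Then report what you see as localization in tobacco epidermal cells.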